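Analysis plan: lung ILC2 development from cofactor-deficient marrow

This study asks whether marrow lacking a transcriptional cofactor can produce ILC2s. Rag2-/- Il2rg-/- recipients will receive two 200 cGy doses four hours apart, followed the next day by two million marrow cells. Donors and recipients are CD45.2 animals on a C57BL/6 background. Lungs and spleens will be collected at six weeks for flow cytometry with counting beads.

The primary endpoint will be the number of ST2+ CD25+ cells within the live CD45+ Lineage- CD127+ Gata3-high RORγt- lung population. Gata3 alone is insufficient because this host can retain immature Gata3-high cells, negative for ST2 and CD25, that could conceal a total developmental block. Reports are inconsistent and rest on descriptive staining of unirradiated lungs, so we will measure the background locally.

1. If hosts with a distinguishing congenic allele or reporter become available, we will use them. That would settle origin, although maturity would still need demonstrating.

2. Every staining session will include untransplanted hosts and wild-type marrow recipients, irradiated on the same schedule. We will not presume that irradiation clears resident cells.

3. The endpoint gate will be accepted only if it is essentially empty in untransplanted hosts and clearly populated in wild-type recipients. Both absolute counts and frequencies will be reported. Agreement among replicates will not count as evidence of donor origin.

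4. Splenic B or T cells will confirm engraftment in each recipient, so that a failed transplant is not read as a developmental defect.

5. Endpoint counts clearly above background will support donor ILC2 production. Gata3-high cells lacking the maturity markers will be reported as inconclusive until sorted cells are genotyped, since they could reflect host carryover, donor arrest or altered marker regulation.

6. Any competitive follow-up will include a wild-type CD45.1 plus wild-type CD45.2 group with identical conditioning and harvest time, because engraftment can favor either marrow. Within each animal's mature gate, we will divide CD45.2 by CD45.1 values for counts and marker intensities, then compare mutant ratios with control ratios. The competitor will not distinguish mutant cells from CD45.2 host cells, so untransplanted controls will remain necessary.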